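A food microbiologist would naturally assume that Listeria giving the PCR bands for serotype 1/2b belongs to that serotype. Yet some strains of other serotypes have gained or lost marker genes and give identical bands, however often the test is repeated. An identifier can be perfectly reproducible while taking in more than one population.

**Exercise**

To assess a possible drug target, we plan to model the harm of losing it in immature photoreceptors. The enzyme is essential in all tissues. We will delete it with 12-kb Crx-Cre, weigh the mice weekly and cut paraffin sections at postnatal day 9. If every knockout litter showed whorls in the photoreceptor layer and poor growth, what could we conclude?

**Solution**

Only the promoter connects this damage to photoreceptors, just as only the bands connect an isolate to its serotype. Other cells sharing that identifier would have their properties entered under the wrong name, in every litter. Here they include the retinal pigment epithelium (RPE) and parts of the brain, where this transgene also recombines. We could conclude that deletion somewhere in its territory is harmful. Blaming photoreceptors could exaggerate their dependence on the enzyme.

Loss of both cytosolic HSP90s illustrates the danger. The 12-kb driver gives whorls and stunting, while the 219-kb BAC-Crx-Cre leaves layers and growth normal and still prevents outer segments from forming. RPE deletion may explain the whorls, although Cre timing or efficiency could contribute.

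An isolate can be retyped, but this experiment needs new animals. Repeat it with BAC-Crx-Cre, after a tdTomato cross confirms that the RPE is spared, and stain sections to verify enzyme loss. Treat only the defects that persist as candidates for photoreceptor toxicity.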